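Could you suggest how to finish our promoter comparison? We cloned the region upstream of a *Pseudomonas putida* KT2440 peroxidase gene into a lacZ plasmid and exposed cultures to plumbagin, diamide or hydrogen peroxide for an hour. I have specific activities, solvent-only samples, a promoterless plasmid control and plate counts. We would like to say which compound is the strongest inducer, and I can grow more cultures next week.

Measure induction by mRNA before naming a winner. Your compounds can reduce β-galactosidase activity while the promoter is firing, each by its own amount, so a harsh, strong inducer could finish last. Your present controls would all look normal.

Next week, grow at least three independent cultures per condition and sample each for both RNA and enzyme. Run RT-qPCR on the peroxidase transcript, lacZ and a reference that you verify is unaffected. Omit reverse transcriptase from parallel reactions to catch plasmid carryover. With efficiencies near 100%, fold change is 2^(ΔCt solvent − ΔCt compound), taking ΔCt as target minus reference.

Meanwhile, validate the reporter, since safe doses are poorly documented. Give extract from unexposed cells an hour with each compound or solvent, saving reducing agents for the assay and including compound-only blanks. Then expose an unregulated fusion strain and see whether activity sinks relative to lacZ mRNA. If either loss exceeds replicate variation, reduce the dose and retest, or rely on transcripts for all three compounds.

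Publish both measurements, following mRNA wherever they conflict.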